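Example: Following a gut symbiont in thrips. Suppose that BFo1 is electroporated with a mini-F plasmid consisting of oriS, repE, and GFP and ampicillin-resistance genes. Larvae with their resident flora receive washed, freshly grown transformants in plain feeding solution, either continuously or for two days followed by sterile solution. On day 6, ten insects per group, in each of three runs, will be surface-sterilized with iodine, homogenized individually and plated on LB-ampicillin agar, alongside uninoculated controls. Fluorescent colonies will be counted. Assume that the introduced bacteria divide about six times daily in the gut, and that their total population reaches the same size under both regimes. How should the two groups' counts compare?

Equal bacterial populations give equal counts only if similar fractions retain the plasmid, since both ampicillin resistance and fluorescence depend on it. Complete mini-F vectors are very stable because sopABC actively partitions their one or two copies. This construct has only oriS and repE, so it replicates at low copy number without partitioning, and nothing in the gut selects for it.

Six daily divisions give about 24 generations between withdrawal and plating. Halving the labelled fraction in that time requires a loss of only about 3% per generation. Random segregation of two to four copies at division would leave roughly 6–25% of daughters empty, so that only about 20% to 0.1% would remain labelled. The exact rate in BFo1 is uncertain, but substantial loss is likely. Continuously fed larvae also accumulate plasmid-free cells, but keep swallowing fresh plasmid-bearing ones.

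The continuously fed group should therefore give higher fluorescent counts, plausibly by severalfold or more, with the gap depending on how much recent ingestion contributes. Low counts after the two-day feed would reflect label loss despite equal colonization. Adding sopABC and verifying stability without antibiotic, or using a chromosomal marker, would allow a fair comparison.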